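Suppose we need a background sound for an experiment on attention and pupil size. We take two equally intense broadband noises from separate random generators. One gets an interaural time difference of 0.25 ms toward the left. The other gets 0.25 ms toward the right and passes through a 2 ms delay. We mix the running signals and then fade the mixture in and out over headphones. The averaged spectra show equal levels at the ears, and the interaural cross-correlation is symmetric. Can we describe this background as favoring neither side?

Yes, we can. Think about what would make those averages untrustworthy. If the second noise were a copy of the first, the two would interfere consistently, producing different spectral notches at each ear. Their momentary timing would also tend to point toward the lead whenever a band's envelope rose. At this delay, we would expect listeners to favor the leading side despite neutral long-term phase.

But our noises come from separate generators. Delay a random noise that is unrelated to its partner, and you change nothing about their statistical relationship. Neither one leads in any meaningful sense. And because we fade the finished mixture, neither gets an earlier onset.

So do the usual calculation. Add the two powers at each ear, which gives equal totals. Then add the two interaural cross-correlations, which are mirror images and give a symmetric sum. You have no reason to weight envelope rises here. The sound may seem broad or diffuse, but you should expect no systematic preference for left or right.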